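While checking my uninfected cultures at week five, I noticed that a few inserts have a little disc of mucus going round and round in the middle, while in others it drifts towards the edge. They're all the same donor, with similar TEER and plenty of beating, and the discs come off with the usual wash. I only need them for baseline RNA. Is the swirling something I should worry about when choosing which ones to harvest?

No, the swirling is normal, and I'd harvest both kinds. Those discs, often called mucus hurricanes, form when neighbouring cilia coordinate their beating and carry mucus around a closed, circular surface. Whether you get a central vortex or a drift towards the wall depends on how the cilia happened to align, along with the amount of mucus and the shape of the meniscus. With similar TEER, plenty of beating and discs that wash off, you have no reason to think either group is unhealthy.

Choose on the usual grounds of an intact layer, no medium leaking onto the apical surface and comparable ciliation. Then pick at random among those that qualify, taking at least three inserts and keeping them as separate samples. Note which ones swirled if you like, but don't select for it. They are replicates of one donor, so they will tell you about culture variation rather than differences between people.

Handling is more likely to affect your baseline RNA than the flow pattern is. Give every insert the same apical wash, for example warm PBS for 10 minutes, using about 200 µL for a 6.5 mm insert or 500 µL for a 12 mm one. I'd do that and the last feed the day before, so any brief response has settled, and harvest everything at the same time of day. If these will be compared with treated cultures later, match that wash and feed schedule.

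At harvest, take out one plate at a time, remove the basal medium and lyse directly on the membrane. About 350 µL of guanidinium lysis buffer per insert suits most column kits, added in two portions for small inserts. Scrape gently with the tip, homogenise well because residual mucus can clog columns, and include a DNase step. The lysates will keep at minus 80°C, so you can extract them all in one batch.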